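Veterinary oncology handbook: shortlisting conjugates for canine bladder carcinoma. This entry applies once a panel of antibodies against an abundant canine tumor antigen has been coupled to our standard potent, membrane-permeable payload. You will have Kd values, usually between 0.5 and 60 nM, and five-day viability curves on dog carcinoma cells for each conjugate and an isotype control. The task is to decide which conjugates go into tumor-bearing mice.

1. Advance every well-made conjugate that internalizes and still binds cells specifically. Titrate well above Kd so that weaker binding is visible.
2. Keep moderate binders even when their viability curves match the isotype's. Nonspecific uptake can kill the culture before they engage the antigen, so even a lenient selectivity cutoff can remove the best drug. Estimate occupancy as C/(C + Kd), where C is the isotype IC50. If C is 2 nM and Kd is 60 nM, occupancy is about 3%, and a negative result is uninformative.
3. Compare candidates and the isotype in xenografts at equimolar doses and matched drug loading. Moderate binders can win here, probably because tight binders become trapped near vessels and clear faster through their target.
4. Lower doses about threefold until candidates separate, since high doses conceal differences.
5. Follow regrowth for six to seven weeks and blood antibody for at least three, because differences emerge late. Select on lasting low-dose control and tolerability.

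The evidence for this advantage is narrow, so test a range of affinities for each canine target.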